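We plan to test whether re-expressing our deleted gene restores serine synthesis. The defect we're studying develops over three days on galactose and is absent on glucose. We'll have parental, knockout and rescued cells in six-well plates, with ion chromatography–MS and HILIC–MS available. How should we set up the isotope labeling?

Best answer: You have a state that takes days to develop and a measurement that could take minutes. With such a gap, a probe can report on the state before changing it, even if prolonged exposure would abolish it.

For you, that probe is glucose. Rule it out and you're left with galactose, which enters glycolysis slowly, or glutamine, which scarcely labels 3-phosphoglycerate. Galactose is little tested as a tracer here, and with glutamine's weak signal a successful rescue could look no different from the knockout.

Keep all three lines on unlabeled galactose for 72 hours, then add a small volume of concentrated [U-¹³C₆]glucose without changing the medium. Extract triplicate wells at 10 and 30 minutes. A pulse this brief labels 3-phosphoglycerate well while an established block can still be seen. Check that precursor labeling matches across lines. Rescue should then appear as phosphoserine and serine M+3 fractions rising from the knockout's level toward the parental one.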